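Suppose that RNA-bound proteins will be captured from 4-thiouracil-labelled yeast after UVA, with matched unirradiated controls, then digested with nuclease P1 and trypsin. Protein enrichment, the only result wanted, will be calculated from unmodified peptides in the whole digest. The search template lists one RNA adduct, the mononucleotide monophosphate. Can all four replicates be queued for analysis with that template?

Proteins that stick without crosslinking are the obvious concern, but the unirradiated controls account for them.

The lone adduct entry suggests a different trouble, in which a narrow detector misses other versions of its target. A short PCR target, for instance, overlooks papillomavirus integrations that break the viral DNA somewhere else. When crosslinked peptides are enriched on TiO₂ and counted, a monophosphate search can similarly omit the largest class, which carries two phosphates (+385.9916 Da).

For that loss to matter, the measurement must depend on recognising the adduct. This one uses peptides from the uncrosslinked stretches of each protein, whose masses are the same whatever hangs from the contact site. Queue all four replicates with the existing template and compare them with their controls.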